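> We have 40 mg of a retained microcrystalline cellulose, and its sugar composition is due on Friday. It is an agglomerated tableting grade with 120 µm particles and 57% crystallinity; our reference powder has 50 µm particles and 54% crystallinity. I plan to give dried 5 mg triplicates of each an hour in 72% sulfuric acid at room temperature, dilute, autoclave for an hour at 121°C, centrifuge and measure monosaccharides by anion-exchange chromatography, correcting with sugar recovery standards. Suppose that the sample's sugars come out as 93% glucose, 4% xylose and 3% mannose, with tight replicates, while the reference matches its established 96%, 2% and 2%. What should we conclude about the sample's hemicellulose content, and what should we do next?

At face value I have 7% hemicellulosic sugars against 4%, which is believable for a different pulp. But those are shares of whatever reached solution, so I need to ask whether the sample has more xylose and mannose or simply delivered less glucose.

Sugar degradation is a poor explanation, since the recovery standards correct for it and it tends to remove xylose fastest. A chromatographic bias should also have shifted the reference. Three points of crystallinity seem too little to change dissolution much.

The particle form is harder to dismiss. Strong sulfuric acid is viscous, and it swells cellulose into a gel as it dissolves it. A fine powder may dissolve completely, while a larger agglomerate could form a gelatinous skin that protects its core. Its pores might let the acid in quickly enough, but I cannot assume so. After dilution, the autoclave would do little to surviving crystalline cellulose, while still releasing accessible xylan and mannan. Centrifuging would then remove the evidence. My standards are already soluble, my reference is finer, and a reproducible shortfall would give tight replicates, so none of them excludes this.

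How large would the shortfall have to be? The ratio of minor sugars to glucose rises from 4/96 to 7/93, so I would have to be recovering only about 55% of the glucose. That is a severe failure, and easy to distinguish from a real difference, because I know the dry weights. Complete hydrolysis of 5 mg should give about 5.5 mg of free sugars, whereas this explanation predicts nearer 3 mg, with xylose and mannose per milligram of powder unchanged from the reference.

I cannot yet conclude that the sample contains more hemicellulose, and incomplete dissolution is a serious risk, though unproven. I will first recalculate the existing results as anhydrosugars per dry mass. If the total is near complete and matches the reference, I can confidently report the difference. If it falls short, I will finely grind the remaining 25 mg and repeat the triplicates before Friday.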